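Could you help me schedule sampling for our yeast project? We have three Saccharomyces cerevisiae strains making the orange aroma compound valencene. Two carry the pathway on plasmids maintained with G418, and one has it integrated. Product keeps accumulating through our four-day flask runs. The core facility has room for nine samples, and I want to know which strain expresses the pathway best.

An enzyme's share of cellular protein can rise in one strain and fall in another as a culture ages, even when they start level. Antibiotic selection does not guarantee steady plasmid expression. Since your valencene keeps accumulating, a routine log-phase harvest could precede the difference you care about.

First, record density, pH and product in pilot flasks. Yeast can resume slower growth after glucose runs out, so follow the curves to the real plateau.

Spend all nine slots on three cultures per strain, each harvested as it reaches stationary phase, even if that means different collection days. Keep the pH regime alike, and match G418 exposure if all three strains are resistant. Otherwise, note that difference when interpreting the results.

Ask for each enzyme in nanograms per microgram of soluble protein, calibrated with peptide standards. A low value cannot tell you whether expression faded or was always weak, but it should prompt a check for plasmid loss or deletions.

This advice comes from limited work in clostridia, so compare the ranking with final valencene titers and trust the titers if they conflict.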